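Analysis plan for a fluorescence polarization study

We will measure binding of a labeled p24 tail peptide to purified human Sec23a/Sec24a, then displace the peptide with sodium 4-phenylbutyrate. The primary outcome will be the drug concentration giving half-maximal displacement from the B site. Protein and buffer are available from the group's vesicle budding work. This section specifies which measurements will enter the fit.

Only measurements made in 160 mM NaCl, with protein exchanged out of any acetate, will be fitted. Acetate, the main anion of standard budding buffers, occupies the B-site arginines in Sec24a crystals grown at 500 mM acetate. If it also competes in solution, which remains unknown, it could weaken peptide binding and shift the displacement curve. Chloride supports Sec24a binding assays, but we claim no demonstrated improvement over acetate. Each drug dose will be referenced to an equimolar NaCl addition, and we will report the fitted value as measured in chloride.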